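A binding reagent reports only the sites it can reach. On nanoparticles, biotin tethered level with a dense polymer coat captures little streptavidin, despite their exceptional affinity. Neighbouring chains probably shield it, and shortening them improves loading. The biotin is there in both cases.

Likewise, a protein assembly that survives Western blot detergent can conceal an attached phosphate from antibodies until its subunits are separated, presumably because some structure persists. Other antibodies detect the band throughout. In both cases, preparation decides what can be seen.

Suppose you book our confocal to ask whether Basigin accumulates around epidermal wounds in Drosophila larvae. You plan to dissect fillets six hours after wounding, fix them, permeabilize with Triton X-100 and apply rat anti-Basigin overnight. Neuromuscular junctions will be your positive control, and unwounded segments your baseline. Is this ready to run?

Your target is chemically treated before the probe arrives, which can hide sites unevenly. Fixative may obstruct Basigin as the coat seems to obstruct biotin, although the mechanism is unknown. Fixed-first fillets show neurons and junctions but no specific epidermal signal. If your control stained despite the Triton, it would reassure you, like the visible blot band, while you risked missing a wound response.

Please change the order. Cover live fillets with primary, 1:100 in detergent-free saline, for 15 minutes at room temperature. Rinse three times in PBS, then fix in 4% paraformaldehyde for 18 minutes. Replace Triton throughout with Tween-20, which this antibody reportedly requires, and judge success by epidermal cell borders in the unwounded segments.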